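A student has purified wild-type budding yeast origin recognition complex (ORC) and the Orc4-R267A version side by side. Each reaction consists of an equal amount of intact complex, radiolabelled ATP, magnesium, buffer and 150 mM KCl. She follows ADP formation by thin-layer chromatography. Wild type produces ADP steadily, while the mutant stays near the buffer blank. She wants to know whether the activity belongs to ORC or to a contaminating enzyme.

Question 1: When does R267A mislead?

It misleads when assumed to bind origins normally. In stringent gel shifts it lacks ATP-stimulated binding, so wild type with ATPγS is the appropriate way to suppress hydrolysis on DNA.

Question 2: Does that affect this experiment?

It does not. Her reactions contain no DNA, so weak origin binding cannot explain the difference.

Question 3: How should she proceed?

She should use R267A as an ordinary catalytically inactive control, subtract the blank and compare initial rates. The loss of activity supports assigning the hydrolysis to ORC.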